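## Red fibres that mimic repair

In larval zebrafish, wounding muscle after ablating a precursor population with red-tagged nitroreductase and metronidazole makes fibres turn red rapidly and transiently. Counting these fibres as repair inflates the precursor contribution and makes ablation look less effective. This is bench experience, and how many fibres are affected, and for how long, is unknown. Even a few can matter, because ablation leaves few new red fibres at two days. Follow fibres over time and keep early, fading label out of repair counts.

The labelling appears only in ablated larvae after wounding, so neither vehicle nor unwounded controls reveal it. One possible cause is that injured fibres take up fluorescent protein released by dying cells. Another is that drug-damaged precursors or their fragments merge with fibres. Either way, brief redness does not demonstrate precursor survival or lasting repair.

## Scoring repair

Image the same somites in treated and vehicle larvae in 3D at constant settings, before wounding, about two hours afterwards, and at one and two days. The first images matter because many superficial fibres can already be red.

Count fibres as newly labelled only if they gain lasting label after the first few hours, using vehicle larvae to set the expected timing. Tally early, fading fibres separately, and omit fast-moving phagocytes carrying red debris from precursor counts. These exclusions are workable, though their effect on accuracy is unknown, so report counts with and without them. Red fibre counts measure the labelled precursors' contribution, not total repair.

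Assess survival by counting intact red mononucleate precursors against vehicle controls. Expect ablation to remove most, but not all. Check coverage with a second reporter under the same driver, because the nitroreductase transgene can miss cells.

If your early label persists or also appears in vehicle larvae, check for fusion before excluding it, since real fusion also fills a fibre within minutes. The first thing to try is imaging about every ten minutes, looking for a mononucleate cell merging with the fibre as the label spreads.

## How far it holds

This applies to pax7b Gal4 driving UAS-E1b:NTR-mCherry, with overnight metronidazole at 2.5 days after fertilisation and a small epaxial needle wound a day later. With other fluorophores, drivers, ages, tissues, wounds or treatment intervals, look for early label in your image series before trusting labelled cells as descendants. In non-ablated larvae, newly red fibres remain a reasonable readout of precursor contribution.

By default, score the labelled precursors' contribution at two days from new, lasting label, and report transient fibres separately.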